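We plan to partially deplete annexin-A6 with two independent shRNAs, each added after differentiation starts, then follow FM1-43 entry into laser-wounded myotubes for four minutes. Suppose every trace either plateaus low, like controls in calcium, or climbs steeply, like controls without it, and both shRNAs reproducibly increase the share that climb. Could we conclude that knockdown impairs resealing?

**Best answer:** Most people would ask about off-target effects, but two independent shRNAs agreeing makes those unlikely.

The subtler issue is judging a process by its opening minutes, which overstates success if eventual failures can pass unrecognised. With partial knockdown, about half the traces can be intermediate, and you then need to map cells on a grid and score their presence an hour later. Labs differ on this, so the thing to check is the shape of your own traces.

Your supposed result already passes that check. Every cell matches one reference or the other, leaving no doubtful middle group. So yes, conclude that knockdown impairs resealing. Classify by dye kinetics as usual, and report the unrepaired fraction for each shRNA and the control in each experiment.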